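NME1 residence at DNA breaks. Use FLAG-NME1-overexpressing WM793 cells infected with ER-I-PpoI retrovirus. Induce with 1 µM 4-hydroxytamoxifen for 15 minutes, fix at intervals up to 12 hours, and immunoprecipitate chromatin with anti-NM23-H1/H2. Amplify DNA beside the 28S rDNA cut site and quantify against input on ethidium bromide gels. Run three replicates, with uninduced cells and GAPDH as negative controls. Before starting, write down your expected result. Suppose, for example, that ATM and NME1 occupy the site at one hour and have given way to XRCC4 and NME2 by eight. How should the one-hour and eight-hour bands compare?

My band will report how much DNA beside the cut is crosslinked to anything the antibody captures. Anti-NM23-H1/H2 recognises both NME1 (H1) and NME2 (H2), and the FLAG tag plays no part in this pull-down. So if NME1 had left completely by eight hours and NME2 had replaced it, I would still recover that DNA.

Could the NME2 contribution be too small to matter? It would need to be captured or crosslinked much less efficiently, or be far scarcer at the site. I can't assume that with an antibody directed at both, and overexpressing NME1 doesn't prevent NME2 capture. Uninduced cells and GAPDH won't expose the problem, because NME2 recruitment is also break-dependent and site-specific.

I also wonder whether repair proteins could mask NME1 at one hour. That would require hiding most accessible epitopes on a hexamer, which seems much less likely than the built-in recognition of NME2.

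I therefore expect bands enriched over uninduced cells at both one and eight hours, plausibly of similar strength on an ethidium gel, with the exact ratio depending on occupancy and capture. The handover would look like continuous NME1 residence. To resolve it, I would use anti-FLAG or a validated NME1-specific antibody, which should give a strong one-hour band falling towards background by eight hours, alongside an NME2-specific pull-down, which should show the reverse.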